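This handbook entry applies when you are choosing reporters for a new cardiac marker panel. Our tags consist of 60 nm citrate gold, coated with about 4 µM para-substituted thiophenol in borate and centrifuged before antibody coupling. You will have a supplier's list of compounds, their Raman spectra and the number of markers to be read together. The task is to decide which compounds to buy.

1. Sort candidates by Hammett σp, because electron-withdrawing groups preserve the negative charge that separates particles as citrate is displaced.
2. Strike out methoxy, hydroxy and amino. These donors aggregate the gold, however hydrophilic or spectrally convenient they seem.
3. Choose distinguishable bands among the strongly positive candidates, usually nitro (0.78) and cyano (0.66), since spectra matter only if tags survive.
4. After centrifugation and resuspension, compare absorbance near 539 nm with an uncoated control. The ranking is approximate, and some failures appear only after spinning.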